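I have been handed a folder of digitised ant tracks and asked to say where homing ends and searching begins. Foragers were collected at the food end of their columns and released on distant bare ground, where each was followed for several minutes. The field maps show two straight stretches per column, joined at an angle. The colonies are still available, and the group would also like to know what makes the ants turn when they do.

My first impulse is to cut each track at its first sharp turn. But these ants walked out around a bend, so that turn could be a change onto the inner leg, which can happen with no pheromone or known landmarks. The part I would discard holds the answer.

I need the geometry first: inbound bearing, length and width for each leg, with a bearing tolerance of ±arctan(half-width/length). Sliding the map until capture and release coincide gives me a fictive bend and nest.

Next I will divide the full tracks at turns above 60° that persist for at least 20 cm, taking every heading from its segment's own beginning. For first segments, then second, then third, I will run a Rayleigh test across ants, Z = nr², where n is the number of ants and r the mean resultant length. Scatter fits search, though too few ants could conceal a direction.

Wherever headings cluster, I will set their mean's 95% confidence interval against each leg, the bend, the nest and the release point. The next leg suggests retracing, the release point suggests backtracking, and no match stays unexplained. I must not reject retracing because a run is short, since ants may turn just 40–80% of the way to the bend.

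Early turns actually help, because they separate the nest direction from the inner leg's. I will compute atan2(eastward offset, northward offset) from each turning point to the fictive nest and compare it with the observed heading in a paired circular test.

The trigger needs two fresh groups, treated before displacement. Far-end ants get 20 seconds at the bend without walking there, while others walk the outer leg's first half twice. Switching only in the latter would implicate path-integration state.

The precedent is a single species, and multiple stored vectors are only an inference. Any track ending at its turn gets labelled simply as a reorientation.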